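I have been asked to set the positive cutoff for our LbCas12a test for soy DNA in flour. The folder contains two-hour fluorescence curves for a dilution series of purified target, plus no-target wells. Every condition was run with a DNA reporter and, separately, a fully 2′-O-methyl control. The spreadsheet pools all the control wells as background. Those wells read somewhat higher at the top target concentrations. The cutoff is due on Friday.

My cutoff depends on that background, and it should not follow the target. Activated LbCas12a can cut fully 2′-O-methyl strands, so I may be counting real activity as noise. That would raise the cutoff and hide traces of soy.

For now, I will use the mean plus three standard deviations of the no-target DNA wells.

What should replace the control? Phosphorothioate gets cut too. I need locked nucleic acid (LNA) at every nucleotide, because partial substitution merely delays cleavage or moves it.

The evidence is thin and labs disagree, so I will test both controls beside plain DNA. I will run each at 200 nM with 50 nM enzyme and 50 nM guide, with and without 20 nM target, for three hours at 37 °C.

The cleaved fraction is (F − F0)/(Fmax − F0), where F and F0 are the readings with and without target, and Fmax comes from equimolar, fully digested DNA with matching labels. I will accept a control only if this stays within noise of zero and a denaturing gel shows no fragments.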